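Dear student,

Why should a fully repressed gene still make protein? T7 promoters in E. coli do so even when extra repressor has no further effect, possibly because newly copied DNA is briefly unguarded. Drive them ten times harder and the leak rises about tenfold. The more powerful a system, the less safely its idle state can stand for nothing.

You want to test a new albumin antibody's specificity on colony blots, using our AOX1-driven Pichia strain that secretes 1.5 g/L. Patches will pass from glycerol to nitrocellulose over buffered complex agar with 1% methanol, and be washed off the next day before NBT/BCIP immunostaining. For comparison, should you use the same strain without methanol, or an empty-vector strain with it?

Your producer is the hard-driven system, and withholding methanol stands in for adding repressor. Its idle output probably collects on the membrane until the stain can get no darker. You would then blame a sound antibody for binding yeast proteins.

Choose the empty vector. The evidence is limited, but a strong secretor can colour as intensely without methanol as with 1%, and only a weak one visibly tracks the dose, around 0.05–0.2%. Patch both strains on one membrane and watch development closely, since colour can appear within 30 seconds. A specific antibody should darken the producer and leave the empty vector pale.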